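When does a total exaggerate one of its parts? Biochemists often count all the activity lost from a solution as enzyme bound to a carrier. Shaking with the carrier can also inactivate enzyme that stays dissolved, so binding looks better than it is.

Chemists infer hydrogen bonding from the fading of an infrared band. In certain amides, light creates radicals that also weaken this band, probably by associating with neighbouring molecules, and bonding is overstated. Both calculations assign two contributions to one.

**Exercise**

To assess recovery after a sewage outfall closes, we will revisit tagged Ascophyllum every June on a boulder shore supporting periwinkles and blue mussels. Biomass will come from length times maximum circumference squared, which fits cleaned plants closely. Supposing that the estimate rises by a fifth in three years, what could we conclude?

**Solution**

Girth is another total, and it grows with anything caught in the bundle. Mussels settling among the shoots add to it as inactivation adds to lost activity, or radicals to fading. Just 10% extra girth gives 21% more estimated mass, so the rise would not establish recovery.

Here there is a further difficulty, because pulling apart shoots bound by mussel threads breaks the tagged plants. From the first visit, leave the canopy alone and record length and circumference 2–3 cm above the holdfast. Calibrate their product on about 200 plants from outside the plots, weighed clean. The fit is weaker, but the measurement remains usable every June.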